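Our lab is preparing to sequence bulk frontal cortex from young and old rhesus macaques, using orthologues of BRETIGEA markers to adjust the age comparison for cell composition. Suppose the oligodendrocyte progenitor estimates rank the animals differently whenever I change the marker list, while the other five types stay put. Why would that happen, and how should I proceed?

When markers share little signal, different subsets give different scores. BRETIGEA's progenitor (OPC) markers behave this way in aged human prefrontal and temporal cortex: their median correlation is around 0.1, while other types reach 0.4–0.8. That finding is in people, so your macaques need their own assessment.

Why the markers disagree is unresolved. They may follow OPC abundance poorly, or abundance may differ so little between individuals that even good markers mostly register noise. The following plan detects the problem without separating those possibilities.

1. Measure the median Pearson correlation between pairs of each type's leading 100 markers across animals, and compare it with expression-matched random genes.
2. Generate 100 composition estimates, each from a fresh random 25 of the leading 250 markers per type. Correlate them with one another.
3. Retain OPCs only with marker correlations of about 0.4 or better, distinctly above random, and repeatability comparable to the rest.

If the reshuffling you describe persists, note that OPC changes go unmodelled and adjust the age comparison for the five stable types.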